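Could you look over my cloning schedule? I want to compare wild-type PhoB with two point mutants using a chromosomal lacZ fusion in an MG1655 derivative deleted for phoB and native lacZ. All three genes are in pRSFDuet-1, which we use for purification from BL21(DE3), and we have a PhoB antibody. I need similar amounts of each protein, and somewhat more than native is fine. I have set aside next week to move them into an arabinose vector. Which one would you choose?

Try the plasmids you have before cloning anything. Your strain lacks T7 RNA polymerase, but a high-copy T7lac vector can still supply a scarce regulator above its native level, in amounts that rise with IPTG. That could save you the week.

1. Transform all three plasmids and the empty vector into the reporter strain.
2. Grow them with 0, 3, 5, 10, 15, 100 and 1000 µM IPTG. The closely spaced low doses matter most. Even uninduced cells may contain PhoB.
3. Harvest at OD600 0.6 and immunoblot, normalizing to total protein. Include the phoB-positive parent grown in your assay medium.
4. Choose a dose for each construct that gives matching bands. Otherwise, a poorly expressed mutant could look like a poor activator. Compare only those you can match.
5. Measure β-galactosidase at those doses, with an empty-vector culture at each to reveal effects of IPTG itself.

The evidence for this approach is narrow, so let your blot decide. Return to the arabinose plan if PhoB is undetectable or does not respond.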